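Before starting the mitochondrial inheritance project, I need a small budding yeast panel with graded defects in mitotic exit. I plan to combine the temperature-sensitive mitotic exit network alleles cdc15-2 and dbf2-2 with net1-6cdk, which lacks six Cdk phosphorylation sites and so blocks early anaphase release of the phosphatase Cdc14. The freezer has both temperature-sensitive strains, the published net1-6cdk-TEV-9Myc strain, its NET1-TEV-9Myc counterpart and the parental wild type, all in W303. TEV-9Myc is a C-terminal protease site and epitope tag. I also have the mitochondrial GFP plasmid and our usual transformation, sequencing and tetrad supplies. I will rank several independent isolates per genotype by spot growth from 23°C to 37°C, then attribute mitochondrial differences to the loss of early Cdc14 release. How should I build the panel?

The quick route is to cross the published strain to each temperature-sensitive strain and dissect. I need to ask what would travel with the six mutations, though. Background is not much of a concern, since everything is W303 and independent isolates should expose stray suppressors. Double mutants might be very sick, but germination at 23°C and tetrad patterns will reveal that. Mitochondrial GFP could burden cells, but every genotype would carry it.

That leaves TEV-9Myc, which would be inherited with the allele. Without protease, I don't expect cleavage. Still, it is a sizable extension on the very protein that holds Cdc14 inactive. A limited set of experimental results suggests that weakening Net1 can bypass mitotic exit network defects. If the tag loosens its grip or lowers its abundance even slightly, Cdc14 could leak out, opposing the phosphosite mutations and partly rescuing cdc15-2 or dbf2-2. Normal growth of the tagged strain alone would not exclude this, because the effect might appear only when exit is marginal, exactly where I intend to work.

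Would the NET1-TEV-9Myc counterpart take care of it? It would give me a fair comparison of phosphosites within a tagged protein. But if both strains leak Cdc14, my supposedly blocked strain may not be blocked, and my graded series could be compressed or reordered. Independent isolates would all reproduce the same distortion. I don't know that the tag does this, but removing it costs weeks, whereas the whole project rests on the attribution.

I will therefore make untagged net1-6cdk first, restoring the native stop codon and downstream sequence by pop-in/pop-out replacement and sequencing the locus to confirm that all six substitutions remain. I will cross that strain to cdc15-2 and dbf2-2, germinate at 23°C, and take several isolates of each genotype, including NET1 siblings. Then I will add mitochondrial GFP and rank them from 23°C to 37°C.

I am fairly confident that this is worth the delay. My panel will be wild type, three single mutants and two double mutants, all with untagged Net1.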